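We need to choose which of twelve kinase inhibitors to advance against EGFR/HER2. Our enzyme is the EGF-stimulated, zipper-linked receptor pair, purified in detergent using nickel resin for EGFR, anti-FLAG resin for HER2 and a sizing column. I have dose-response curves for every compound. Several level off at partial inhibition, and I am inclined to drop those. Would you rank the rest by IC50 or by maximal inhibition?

Keep all twelve until you know which dimers produce your signal. Zippers, two affinity steps and sizing can leave EGFR homodimers and heterodimers in roughly equal amounts. A compound that blocks only the heterodimer would then plateau, and you would discard it for being selective. How often such carryover occurs is poorly established, so test your batch.

Determine the EGFR:HER2 molar ratio R by quantitative mass spectrometry. Provided only those dimers are present, the heterodimer fraction is f = 2/(R + 1).

Next, repeat each curve on EGFR homodimers under matched conditions, keeping inhibitor in excess over enzyme. At every dose, calculate k_hetero = [k_obs − (1 − f) × k_homo]/f from per-dimer rates, carrying through the error in f. Refit, and rank by IC50 among compounds that inhibit the corrected activity well.

This subtraction assumes independent contributions and needs checking. Confirm your leaders using EGFR with its dimerization arm (precursor residues 266–281) replaced by a flexible linker, which disrupts homodimers yet spares HER2 binding and phosphorylation. That variant is unvalidated for kinetics, so measure its composition too. Finally, test in cells, where pairing is transient.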